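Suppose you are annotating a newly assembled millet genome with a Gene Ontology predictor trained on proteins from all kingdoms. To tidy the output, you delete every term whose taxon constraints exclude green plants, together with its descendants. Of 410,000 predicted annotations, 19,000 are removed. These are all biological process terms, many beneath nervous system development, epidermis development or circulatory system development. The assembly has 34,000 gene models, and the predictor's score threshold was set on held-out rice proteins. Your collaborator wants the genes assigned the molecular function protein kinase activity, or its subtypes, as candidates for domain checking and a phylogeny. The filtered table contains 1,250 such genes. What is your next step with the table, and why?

The predictor learned from all kingdoms, so it can attach animal processes to millet proteins that resemble animal ones. The filter then removed 19,000 of 410,000 annotations, a little under five percent. What matters for my collaborator is whether a kinase could have dropped out anywhere between prediction and the final list.

A millet kinase might well have been given both protein kinase activity and a term beneath nervous system development. Deleting the second removes one annotation and leaves the gene with its molecular function. Deleting descendants could spread further if the traversal crossed between branches of the ontology, but every removed annotation is a biological process, so that did not affect any kinase activity term.

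The process deletions could themselves be too broad, for instance if a legitimate plant epidermis term sat beneath an excluded parent. That would matter for an analysis of development, but this selection never reads those rows. The unfiltered table would return the same genes, so restoring terms or comparing the two lists would add nothing.

Next comes retrieval, where a gene labelled only as a serine/threonine kinase could be missed by an exact match to the parent term. The request and the count already include subtypes. The 1,250 genes make up about 3.7 percent of the models, which is plausible for a grass with large receptor kinase families.

The threshold will admit some false positives and miss some divergent kinases, but rice is a sensible calibration for another grass. Fragments and spurious hits will then meet the planned domain check before they reach the alignment.

I will export the 1,250 genes from the filtered table with their kinase terms, scores and protein sequences, and send them to my collaborator as predicted candidates for domain checking and the phylogeny. I am very sure the filter has left this list unchanged, and I see no reason to delay it.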